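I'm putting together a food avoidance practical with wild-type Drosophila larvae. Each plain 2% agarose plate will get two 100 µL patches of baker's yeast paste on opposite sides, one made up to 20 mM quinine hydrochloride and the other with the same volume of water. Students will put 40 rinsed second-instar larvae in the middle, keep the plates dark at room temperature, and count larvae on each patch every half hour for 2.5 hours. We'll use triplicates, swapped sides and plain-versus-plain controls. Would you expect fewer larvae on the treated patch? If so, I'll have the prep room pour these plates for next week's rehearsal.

Quinine hydrochloride at 20 mM is about 0.8 percent by weight, comfortably soluble and well above the low millimolar levels that larvae find aversive. Yeast is strongly attractive and may bind some of it, but the alternative patch offers the same food without bitterness, so the larvae lose nothing by moving.

The agarose underneath is a much larger volume than the patch, which makes me wonder how long the dose lasts. A small molecule diffuses about two to three millimetres in 2.5 hours. A 100 µL patch is roughly a centimetre across and one or two millimetres thick, so its concentration might fall severalfold during the session. That should still leave millimolar quinine, with more during the early counts. The opposite patch is centimetres away, and diffusion over that distance takes days, so the contrast should survive the practical.

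Can the larvae sort themselves in time? Second instars crawl on the order of a centimetre or two per minute, so reaching either patch takes minutes. Quinine is not volatile, and both patches will smell of yeast, so first arrivals may split about evenly. The difference should develop as larvae taste the treated paste, leave and settle on the plain one. Five counts over 2.5 hours give that process plenty of room. Food depletion won't drive them off either, because forty larvae of this size eat only a small fraction of either patch in that time.

Counting will be imperfect because small larvae bury themselves in paste, but that affects both patches and is unlikely to conceal a strong preference. With forty larvae, chance alone gives about twenty plus or minus three per side, somewhat more if they aggregate. A split near thirty to ten across triplicates would be evident. Darkness, swapped sides and plain-versus-plain plates cover directional biases, and the rehearsal will already show how large the effect is in students' hands.

Yes, I would expect fewer larvae on the quinine patch, particularly at the later counts. Have the prep room pour the plates as planned, with the paste going on at the start of the session.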